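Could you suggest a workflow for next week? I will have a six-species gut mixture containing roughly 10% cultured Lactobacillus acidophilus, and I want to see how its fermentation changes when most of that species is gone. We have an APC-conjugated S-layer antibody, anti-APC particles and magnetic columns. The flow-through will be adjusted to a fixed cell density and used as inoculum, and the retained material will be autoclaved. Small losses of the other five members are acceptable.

Use the ordinary separation. Other species can be retained alongside L. acidophilus even with a very selective antibody, which matters when the eluate is analysed as one species. That job calls for 15 minutes in 0.25% trypsin-EDTA at 37 °C between bead binding and the column. You are discarding the retained cells and can spare a few bystanders, so you don't need it. Label, wash, bind the particles, wash again and load. Measure residual target by cytometry, since traces can remain, and inoculate with the flow-through.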